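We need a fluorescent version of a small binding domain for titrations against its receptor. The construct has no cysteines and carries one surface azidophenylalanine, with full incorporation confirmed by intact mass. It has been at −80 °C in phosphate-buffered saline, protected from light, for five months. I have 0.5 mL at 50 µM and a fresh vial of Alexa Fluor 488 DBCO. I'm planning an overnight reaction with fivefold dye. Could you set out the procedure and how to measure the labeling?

Your overnight plan is suitable. Storage without reductant is a concern when an engineered cysteine is to be labeled with maleimide. That cysteine may form a disulfide dimer that survives TCEP, and a long reaction can then place dye on lysines. Your construct has no cysteine, so it cannot form that dimer, and DBCO reacts with the azide without appreciably labeling amines. You do not need a reductant screen or peptide mapping to address that problem.

1. Thaw the protein on ice, spin out any precipitate and recheck its concentration. Keep it shielded from light, since aryl azides are photosensitive.
2. Use buffer free of sodium azide, which would consume the dye. Leave out DTT and TCEP, because they can reduce your azide to an unreactive amine.
3. Dissolve the dye at 10 mM in dry DMSO. Your sample contains 25 nmol of protein, so add 12.5 µL to supply 125 nmol. The final DMSO content will be about 2.5%.
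4. Mix gently and incubate overnight in the dark, at room temperature if the domain tolerates it or at 4 °C otherwise. This reaction is slower than thiol addition to maleimide, so the long incubation is normal.
5. Remove free dye by desalting or size exclusion. Image an SDS gel for fluorescence before staining it, and repeat the cleanup if dye remains at the front.
6. Read the absorbance at 280 nm and at the dye peak near 493 nm. In a 1 cm cell, dye concentration is approximately A₄₉₃ / 72,000 M⁻¹ cm⁻¹. Protein concentration is (A₂₈₀ − c × A₄₉₃) divided by the protein's extinction coefficient, where c is the free dye's ratio of A₂₈₀ to A₄₉₃.
7. Divide dye concentration by protein concentration, aiming for a value near one. Confirm that the product still binds the receptor, then begin your titrations.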